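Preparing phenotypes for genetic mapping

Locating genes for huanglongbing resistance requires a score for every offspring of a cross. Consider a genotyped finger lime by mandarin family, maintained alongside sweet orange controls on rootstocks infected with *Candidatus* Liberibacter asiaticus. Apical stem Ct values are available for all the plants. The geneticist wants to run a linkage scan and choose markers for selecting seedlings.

The phenotypes need rebuilding before the scan. On infected roots, a scion with negative leaves and nontransmitting budwood can have a positive apex, occasionally as strong as sweet orange. The likely cause is imported bacteria, dead cells included. Mapping stem Ct may therefore group resistant offspring with susceptible ones and obscure a real locus.

Include only plants with confirmed rootstock infection. Test their midribs and flush repeatedly, ideally across two years. Graft two 3–5 cm apical pieces from each onto healthy sweet orange, tip-prune at three months, and test recipient leaves at 12 and 24 months. Finally, prune donors to 5 cm above the union and test the leaves that have emerged after 30 days.

Code reproducible leaf infection or control-level transmission as susceptible. Code negative leaves, regrowth, and recipients as apparently resistant, provided controls turned positive. Leave unresolved offspring missing, and keep stem Ct as a separate trait. Because this pattern is known from few genotypes, check how stems and leaves agree in this family before choosing markers.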